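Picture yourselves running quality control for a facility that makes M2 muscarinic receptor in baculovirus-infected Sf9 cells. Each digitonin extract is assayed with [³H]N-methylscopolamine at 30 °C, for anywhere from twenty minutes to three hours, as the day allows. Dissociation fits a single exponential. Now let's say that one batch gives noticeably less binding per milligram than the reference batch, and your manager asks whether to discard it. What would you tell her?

Tell her that identical batches could differ on that schedule. In these extracts, binding tops out near twenty minutes and then slides downward, so your comparison depends on when each assay stopped. The tidy dissociation curve offers no protection, because counting half-lives assumes one-step binding. You need a long time course to see binding settle. Here it holds from nine to twenty-one hours, which also rules out ongoing inactivation of the whole population. So reassay both batches side by side for fifteen hours, and make the decision from those plateau values.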